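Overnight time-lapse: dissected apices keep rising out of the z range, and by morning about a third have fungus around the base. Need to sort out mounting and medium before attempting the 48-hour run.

The rise is most likely continued stem elongation, plus some swelling after dissection, and the fungus probably comes in on the plants. I'd use shorter, firmly anchored explants on fresh medium with a biocide, and keep them submerged only while imaging.

For mounting:

- Leave only 2 to 3 mm of stem and push it into a narrow hole in medium about 5 mm deep, so the apex sits just above the surface.
- Secure the base with a collar of 1 to 1.5% low-melting agarose, cooled until barely warm, keeping the meristem clear.
- Let the apices recover for a few hours, then equilibrate under water at microscope temperature for 30 minutes before setting z.
- Leave 50 to 100 µm of headroom, and use autofocus or reset the range every few time points.

For medium and hygiene:

- Assuming Arabidopsis, use half-strength MS with 1% sucrose, vitamins and 1% agarose at pH 5.8. Around 200 to 500 nM BAP helps sustain the meristem, unless it would confound the readout.
- Add Plant Preservative Mixture at about 0.1%. Antibacterials such as carbenicillin won't stop fungus.
- Start with healthy plants watered from below, rinse the apices in sterile water, and clean the forceps with ethanol between samples.
- Use sterile immersion water, clean the dipping lens as its maker recommends, and split the samples among several dishes.

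A fluorescent bead or mark on the agar will identify the movement. If it rises with the apex, the gel is swelling or lifting, or the focus is drifting. If only the apex rises, the stem is growing or slipping. An uninoculated dish handled identically will show whether the fungus comes from the medium or water.

Try one overnight pilot with and without biocide, checking growth and measuring the rise per hour to size the 48-hour stack. If contamination persists, move the apices to fresh plates daily or use aseptically grown plants.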